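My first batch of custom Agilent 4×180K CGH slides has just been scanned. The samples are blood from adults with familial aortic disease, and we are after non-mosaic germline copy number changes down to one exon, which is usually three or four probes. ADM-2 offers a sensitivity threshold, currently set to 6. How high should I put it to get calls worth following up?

Leave it at 6. Real few-probe variants often scrape past that value, whereas broad, shallow artifacts can exceed 8, so raising it may halve your true findings. Collect intervals of at least two probes averaging beyond ±0.3 in log2 ratio. Pursue those where a third or more of the probes hit +0.5 for gains or −0.8 for losses, insisting on two for three-probe calls. Then examine every plot with a second reader, including uncalled targets, and confirm by qPCR. These limits are approximate, so try them on small known variants first.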